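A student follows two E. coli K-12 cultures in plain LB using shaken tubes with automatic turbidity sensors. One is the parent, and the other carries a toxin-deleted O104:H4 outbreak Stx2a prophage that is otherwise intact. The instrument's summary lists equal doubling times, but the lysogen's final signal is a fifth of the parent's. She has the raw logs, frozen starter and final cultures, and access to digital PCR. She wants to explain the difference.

**1. Does the summary show that the lysogen uses nutrients poorly?**

No. It omits the peak. Lysogens of this phage can grow normally, then crash early in stationary phase to roughly 10-30% of the parent's final density, apparently through induction without any added agent. She should plot all 24 hours, convert the signal to OD, and calculate fractional loss as 1 − final/peak.

**2. How can digital PCR separate the explanations?**

She should measure a phage gene and a chromosomal reference in the exponential starter and the final whole culture, since pelleting discards released phage. The fold increase is the final phage/reference ratio divided by the starter's ratio. A large increase with falling turbidity supports induction. A stable ratio with a low plateau favors poor growth.

**3. What remains uncertain?**

The evidence covers only two related phages in one host, and the trigger is unknown. Toxin-deleted versions probably crash too, but are untested, and tube aeration may matter. She should repeat the run with viable counts and check survivors for the prophage by colony PCR.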